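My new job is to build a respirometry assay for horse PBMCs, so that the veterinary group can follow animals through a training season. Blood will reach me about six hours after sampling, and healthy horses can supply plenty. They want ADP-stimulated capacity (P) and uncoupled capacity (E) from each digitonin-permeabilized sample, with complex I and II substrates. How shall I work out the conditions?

The awkward part is that something added at the start stays there through every later measurement. If I adjust it against a quick test covering only part of the procedure, I learn nothing about what it does to the rest.

The quick test for digitonin would be titration with rotenone, succinate and ADP, and the part left out would be E. I know that human PBMCs give a biphasic response in that test, and that the dose with the greatest respiration is too much, sinking E below P in the full protocol. With no known mechanism, I can't assume that horses match. Still, if they do, I could spend a season tracking detergent tolerance and calling it fitness.

I'll let titration mark the upper end of my range, and let complete runs decide. Using healthy horses' cells at six hours and at least 5 million/mL, I'll begin with 2, 3, 4, 5 and 6 µg/million in separate chambers, shifting that human range if necessary. Each gets about 15 minutes with digitonin, pyruvate and malate, then ADP, glutamate and succinate, then stepwise FCCP. I'll subtract what remains after rotenone and antimycin A.

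Plotted against dose, P should rise as ADP gains access. If the human pattern holds, excess will bring down E and then both. I'll take the dose where both are high and E/P is nearest 1. If E stays above P once P has levelled off, I'll accept that gap and add no more digitonin.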